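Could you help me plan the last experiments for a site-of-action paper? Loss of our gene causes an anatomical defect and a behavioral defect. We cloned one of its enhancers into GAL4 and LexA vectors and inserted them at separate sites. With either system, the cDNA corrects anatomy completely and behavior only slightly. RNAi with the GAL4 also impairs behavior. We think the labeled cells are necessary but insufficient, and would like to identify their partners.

Both halves of that conclusion could come from the enhancer fragment. A piece of the gene's own regulatory DNA can disturb one phenotype even in otherwise normal animals, making rescue look weaker and knockdown look stronger. Your two systems share that DNA, so their agreement does not exclude this. The first and fifth steps below matter most.

1. Put each driver into animals with normal gene function, with no effector and as many copies as you used for rescue. Compare them with background-matched animals lacking the driver. Measure behavior as well as anatomy, since one can be spared while the other suffers.

2. See whether GAL4 and LexA produce the same defect alone. If so, their common fragment is the likely source. A different enhancer in the same vector and site helps rule out the vector.

3. Plot rescued mutants beside both driver-only animals and wild type. If the driver alone performs badly, poor rescue gives no location for the gene's action.

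4. Obtain a driver from an unrelated locus, ideally a sparse one, that includes your candidate cells. Confirm overlap with an endogenous reporter or intersectional label, and confirm that it causes no defect alone.

5. Redo rescue and knockdown with your existing effectors and no copy of the suspect construct. Complete rescue, together with knockdown that mimics the mutant, supports action in the new driver's cells. Establish which of those express the gene before crediting the overlap.

6. Review any intersection or subtraction experiments. Those containing the interfering fragment remain useful only for anatomy and unaffected phenotypes.

If the original drivers prove harmless, missing cells become more plausible, along with timing, dose, isoform, and background. The evidence for this interference is narrow and its frequency unknown, so test for it before writing either interpretation into the paper.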